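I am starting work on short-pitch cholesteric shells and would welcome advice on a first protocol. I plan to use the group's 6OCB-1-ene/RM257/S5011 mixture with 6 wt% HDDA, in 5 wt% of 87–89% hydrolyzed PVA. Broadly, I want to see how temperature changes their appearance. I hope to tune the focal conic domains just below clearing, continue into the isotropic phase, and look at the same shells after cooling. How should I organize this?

Make two batches, because your aims need different PVA grades. Your present grade gives focal conic domains, but the shells burst within seconds of cooling back from the isotropic phase, even though they look sound while hot. At 98% hydrolysis or above they come back whole, but the domains are largely or entirely suppressed.

Keep the 87–89% solution for the domain batch. For the other, dissolve 99+% hydrolyzed PVA (85–124 kg/mol) at 5 wt% in hot water and use it inside and outside the shells. Measure the clearing range, produce both batches while cholesteric, about 10 °C below clearing if warming is needed, and anneal at that temperature for about 12 hours.

For an onset near 48.5 °C, begin with 5 °C/min to 43 °C, 1 °C/min to 45 °C and 0.3 °C/min to 50 °C, followed by 3 °C/min down to 25 °C. The color will return with an irregular texture. Run that full program on the 99+% batch only, and do your domain tuning on the 87–89% batch below clearing.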